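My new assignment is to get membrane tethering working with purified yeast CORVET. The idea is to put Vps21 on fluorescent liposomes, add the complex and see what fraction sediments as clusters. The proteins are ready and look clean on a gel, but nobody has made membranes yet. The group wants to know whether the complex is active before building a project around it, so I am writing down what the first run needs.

Most people would begin with the vacuole-mimic mixture used for HOPS, including its 1–2 mol% PI3P. If I did that, I might discard perfectly good protein. HOPS is forgiving about lipids, but CORVET wants five to ten times that much PI3P.

I will therefore use 10 mol% long-chain PI3P and cut dilinoleoyl PC to 37.6%. The rest stays at 18% dilinoleoyl PE, 18% soy PI, 4.4% dilinoleoyl PS, 2% dilinoleoyl PA, 8% ergosterol, 1% diacylglycerol and 1% fluorescent PE. Stripping the background down to PC/PE, or switching to palmitoyl-oleoyl chains, would lose tethering despite the added PI3P.

After extruding to 100 nm, I will load one Vps21 per 1,000 lipids with GTP. Then 0.17 mM lipid gets 100 nM CORVET for 10 minutes at 27 °C, followed by 5 minutes at 2,500 × g. I will compare the fractional drop in supernatant fluorescence with tubes lacking either Rab or CORVET.

The evidence behind these amounts is thin. If my signal is weak, I will verify the lipids and vary PI3P before repurifying anything.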